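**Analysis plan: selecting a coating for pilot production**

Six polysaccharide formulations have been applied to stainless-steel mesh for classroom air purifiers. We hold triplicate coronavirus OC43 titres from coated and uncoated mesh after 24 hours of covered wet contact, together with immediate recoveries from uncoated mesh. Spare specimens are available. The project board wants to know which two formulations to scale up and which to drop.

Selection will wait until we know what the mesh does alone. Bare steel filter can remove four to five log of recoverable OC43 during a wet day. Active formulations could then all score near zero, with their order near the detection limit set largely by noise.

**Existing data.** We will inspect absolute titres and check the ISO 21702 minimum recovery for incubated controls. Uncoated losses well above 1 log, or titres near the detection limit, will trigger a repeat.

**Repeat design.** At least three empty sterile plastic dishes will accompany the specimens, with identical inoculum, cover film, incubation and recovery. Additional uncoated specimens will be recovered immediately.

**Calculations.** Mean log₁₀ titres per cm² will be denoted U₀ for baseline, P for plastic, U for uncoated mesh and C for coated mesh. We will tabulate background decay (U₀ − P), substrate activity (P − U), article activity (P − C) and standard reduction (U − C). If U is near P and comfortably detectable, the standard reduction will determine the ranking. If both collapse, we will shorten the exposure.

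**Active mesh.** If U falls far below P, we will dry 75 µL of virus on 2.5 cm squares and on plastic, uncovered in a safety cabinet for about three hours, then recover and titrate. Formulations will be ranked by U − C only if U now remains near P.

**Decision.** The two best formulations with clear activity in an interpretable comparison will advance. None will be dropped solely for tying with active steel. The board will also see the wet results, since an active article can still underperform bare metal.

**Limits.** P − C will be marked as nonstandard and may include exposed metal's contribution. Reductions may include retained virus. Evidence across materials is sparse, and drying does not always favour a coating, so each further virus or mesh will be checked separately.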